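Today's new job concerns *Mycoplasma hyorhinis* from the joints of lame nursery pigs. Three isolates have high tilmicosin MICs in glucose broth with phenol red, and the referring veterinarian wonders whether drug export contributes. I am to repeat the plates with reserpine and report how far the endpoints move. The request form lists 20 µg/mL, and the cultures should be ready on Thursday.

These endpoints come from acid made during growth, so anything that slows the cells can imitate restored susceptibility. In the related *M. hyopneumoniae*, 20 µg/mL reserpine is itself inhibitory, whereas 5 can leave growth intact and still expose large shifts. I don't know whether that transfers. I'll first grow each isolate without tilmicosin at 0, 5, 10 and 20 µg/mL in equal solvent. My plates will get the highest dose causing no color delay, confirmed by daily colony counts over four days. If even 5 delays the change, I'll titrate downward.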